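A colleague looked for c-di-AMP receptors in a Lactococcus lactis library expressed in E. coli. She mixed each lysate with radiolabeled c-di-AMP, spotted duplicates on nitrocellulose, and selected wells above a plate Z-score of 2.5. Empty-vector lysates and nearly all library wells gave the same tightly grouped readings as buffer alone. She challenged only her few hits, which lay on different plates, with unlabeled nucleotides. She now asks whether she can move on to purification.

**Review:** She can. The question is whether saving competitors for the hits could have cost her a receptor. That risk arises when other proteins in the lysate capture the probe. In pppGpp screens, for example, GTP-binding proteins can raise the baseline and widen the spread, which justifies screening the whole library both with and without unlabeled GTP.

Here, empty vector and the bulk of the library read the same as buffer. There is no appreciable lysate binding for a competitor to remove, and the plates are not crowded with cross-reacting clones. Another complete pass would use up lysate with little prospect of changing the ranking. Duplicates followed by specificity tests on hits were the right choice.

She should check that the duplicates agree, verify the identity of each insert, and purify the candidates. Binding curves will establish affinity, while unlabeled c-di-AMP and related nucleotides will establish specificity. As with any expression screen, she should report negative wells as showing no detectable binding, since some proteins will have been poorly expressed or insoluble.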